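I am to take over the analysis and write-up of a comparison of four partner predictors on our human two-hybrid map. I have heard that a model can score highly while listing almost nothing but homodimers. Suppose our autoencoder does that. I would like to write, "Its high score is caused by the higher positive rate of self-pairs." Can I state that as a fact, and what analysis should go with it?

Self-pairs in the human map where this effect is known are positive roughly forty times as often as other pairs. That makes the base rate the likely reason for such a score, but it does not establish the cause. Our predictors differ in algorithm and inputs, so their ranking is not a like-for-like test of scoring the diagonal. The autoencoder could also be good at choosing which proteins self-interact.

I can state the makeup of its list as a fact once I have counted self-pairs in all four top lists. Assuming they are common, the paper needs these steps.

1. I will give our own base rates, S/N for self-pairs and E/[N(N−1)/2] for the rest, where N counts proteins, S self-interactions and E other interactions.

2. I will exclude self-pairs and training pairs from all candidates, and self-interactions from the held-out positives. New top lists will give new values for precision and precision-recall area. This is the decisive result, since I can claim better partner finding only for a lead that remains.

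3. I will compare the diagonal predictions with random self-pairs and with self-pairs sorted by degree, the number of training interactions. That shows whether the model offers more than favouring well-connected proteins.

4. I will check whether hubs or a few families dominate the other predictions, and set them against a baseline that multiplies the two degrees.

5. I will take partner assays from the masked ranking and include known positive and random reference pairs. It is the sensible first attempt, with no particular yield assured.

6. I will tabulate positives/(positives + negatives) by pair type, with counts and confidence intervals, and show failed tests and autoactivators apart. A pooled rate would let confirmed homodimers pass as evidence of partner finding.

If the supposition holds, I will write, "The top list consists mostly of self-pairs, whose higher positive rate probably explains the high pooled score," and base our model recommendation on the off-diagonal results.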